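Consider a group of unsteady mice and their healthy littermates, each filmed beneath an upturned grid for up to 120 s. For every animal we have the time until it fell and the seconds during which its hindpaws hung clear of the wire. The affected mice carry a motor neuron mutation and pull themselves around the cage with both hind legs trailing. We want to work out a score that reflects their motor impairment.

The trailing legs indicate paralysis, which determines what dangling means. Time off the wire is the sum of time spent giving up a foothold and time spent unable to keep one. In strong but ataxic mice, both terms are small, so freely climbing controls can dangle more and be wrongly marked as worse. Paralysed mice cannot keep their hindpaws anchored, so the second term dominates and grows with impairment.

The conventional reading therefore follows. Calculate dangling seconds divided by hanging seconds, interpret larger fractions as worse, and use latency to fall as the main outcome.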